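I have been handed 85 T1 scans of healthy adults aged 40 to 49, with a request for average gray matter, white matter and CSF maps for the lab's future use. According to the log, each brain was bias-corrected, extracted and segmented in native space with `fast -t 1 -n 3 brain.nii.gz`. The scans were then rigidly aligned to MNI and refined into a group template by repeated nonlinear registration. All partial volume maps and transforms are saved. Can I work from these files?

I should warp the existing partial volume maps and average them, with no new segmentation.

Reusing old outputs would be a problem if FAST had been given MNI tissue priors, even just for initialization. Every brain could then carry a similar labeling bias, and some of it would survive in the mean. But the logged command contains no `-a`, `-A` or `-P`, so no tissue atlas informed the labels. MNI entered afterward as a target for rigid alignment, which sets position and orientation and cannot change a classification that has already been made.

That leaves routine work. I will look through the segmentations for repeated errors, such as leftover dura or lesions counted as gray matter, and confirm that the template had stopped changing appreciably between rounds. Then I will apply each person's final transform to their three maps and take the voxelwise mean for each tissue. The three means should sum to about one inside the brain. I will store the FAST command beside them so that the next user knows how they were made.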